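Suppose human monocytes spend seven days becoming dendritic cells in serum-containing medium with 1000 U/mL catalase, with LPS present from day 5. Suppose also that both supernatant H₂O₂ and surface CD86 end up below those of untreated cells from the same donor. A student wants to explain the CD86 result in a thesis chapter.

Supernatant assays sample only the medium. Here its peroxide falls about a third while the intracellular oxidant signal climbs roughly 60%, so each compartment needs its own measurement. If internal oxidants hold CD86 down, suppressing them should raise it, and MitoQ and diphenyleneiodonium (DPI) both do.

The chapter can safely say that oxidants contribute and production probably increases. Asserting that the cells compensate for lost peroxide goes too far. Before writing, culture both groups with vehicle, 20 nM MitoQ or 10 µM DPI, and measure medium H₂O₂, cellular CellROX, CD86 and viability.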